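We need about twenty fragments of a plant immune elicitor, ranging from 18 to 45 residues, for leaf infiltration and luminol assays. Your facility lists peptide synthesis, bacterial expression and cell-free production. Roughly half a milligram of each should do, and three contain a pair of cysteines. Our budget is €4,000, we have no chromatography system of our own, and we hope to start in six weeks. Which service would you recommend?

I'd recommend peptide synthesis, plus a small bacterial expression pilot if you're scoring cell death. Fragments of 18 to 45 residues are within the usual synthesis range and can be supplied purified, so you won't need chromatography. Expressing everything means twenty purifications and risks contaminants such as flagellin that trigger luminol responses, while cell-free production is rarely economical for this amount. Expression is also a fallback if a long fragment fails in synthesis.

Some sequences give a luminol response as free peptides but kill tissue only on a carrier. Yours may not need one, so order your likeliest fragment and the full-length protein as uncleaved fusions to His-tagged maltose-binding protein, plus the carrier alone. Compare them with the peptide at 1 µM. If the fragment kills only as a fusion, map cell death with fusions, which you can purify on gravity nickel columns.

Ask for 1 mg of each peptide at 90 to 95% purity, with HPLC and mass spectrometry reports, split into lyophilised aliquots. Three to five weeks is typical, but both timing and price need confirming in a quote. With roughly 600 residues plus the pilot, €4,000 will be tight. If necessary, screen at about 80% purity and reorder the hits at 95%.

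For the three cysteine pairs, specify an intramolecular disulfide if they are bonded in the parent protein. This adds cost and time, so order those and the longest fragments first. If you don't know, start with the reduced forms, bearing in mind that they can oxidise in solution.

Make stocks of 100 µM to 1 mM, in water where possible, freeze them in low-binding tubes, and screen at 1 µM. Keep any DMSO at or below 0.1% in the assay, and add flg22 and a scrambled peptide to the order as controls.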